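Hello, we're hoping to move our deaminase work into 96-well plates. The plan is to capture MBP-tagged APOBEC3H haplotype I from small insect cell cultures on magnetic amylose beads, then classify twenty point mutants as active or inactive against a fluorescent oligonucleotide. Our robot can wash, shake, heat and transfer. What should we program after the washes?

You'll be sorting samples by absence of signal after putting them all through one workflow. If the workflow itself inactivates sensitive proteins, its casualties land in the same category as the true negatives, and repeating the run only repeats the error.

I'd be wariest of an elution step. The GST fusion of this haplotype from insect cells can be active on glutathione resin yet undetectable after release, which is why it is best assayed bound. The evidence is thin and there's no established explanation, so your tag and eluent may be fine. A Strep-tagged version from human cells does survive elution. But a similar loss would make harmless mutations look crippling.

Program the reaction directly on freshly washed beads, with no overnight cold hold. Start with 100 nM oligonucleotide for two hours at 37°C, shaking enough to keep the beads suspended, then apply the magnet and transfer the supernatant for analysis. Before screening, split one batch of the unmutated fusion and compare beads with maltose eluate at equal protein, including E56A catalytic mutant controls. Product from beads alone would implicate elution, so don't call any mutant inactive on the strength of an eluate.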